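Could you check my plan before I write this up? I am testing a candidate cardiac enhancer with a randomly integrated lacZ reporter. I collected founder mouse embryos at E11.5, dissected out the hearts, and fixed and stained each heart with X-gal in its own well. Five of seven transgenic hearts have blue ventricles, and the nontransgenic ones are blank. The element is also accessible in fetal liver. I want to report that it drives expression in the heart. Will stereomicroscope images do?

Yes, score the hearts whole. Sections become necessary when you want to exclude liver activity in an intact embryo, where liver stain can be missed or read as cardiac, probably because that dark organ lies right below the heart. Your hearts were isolated before staining, so the ventricular blue cannot belong to the liver.

Photograph them beside the controls and report five of seven positive, examined as dissected whole hearts. That exceeds the customary three independent founders for random integration. List the liver as not examined. Its accessibility does not weaken your cardiac result.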